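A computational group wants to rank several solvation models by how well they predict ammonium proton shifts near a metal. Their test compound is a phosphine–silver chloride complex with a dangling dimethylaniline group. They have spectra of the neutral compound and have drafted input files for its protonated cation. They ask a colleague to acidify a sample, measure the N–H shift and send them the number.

The silver chloride can precipitate, which determines what gets measured. Labile silver releases phosphine, acid captures it, and precipitation pulls both steps forward. Triflic acid therefore yields phosphonium. Added chloride apparently stabilizes bound silver instead, so use one equivalent of HCl in CD₂Cl₂ at −70 °C. Bound silver splits phosphorus, so seek a proton-decoupled ³¹P doublet, warming no further than −50 °C to resolve it. The models should consequently describe the ammonium dichloroargentate zwitterion. That assignment rests on calculations for one ligand, so compare computed and observed couplings before ranking anything.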